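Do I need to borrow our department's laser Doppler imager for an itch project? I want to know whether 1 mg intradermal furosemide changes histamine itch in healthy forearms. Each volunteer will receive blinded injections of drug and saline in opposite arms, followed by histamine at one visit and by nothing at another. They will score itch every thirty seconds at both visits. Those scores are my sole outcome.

You can leave the imager where it is. It becomes necessary when someone wants to claim that a pretreatment changes a challenge's flare, the patch of increased blood flow. Your dose of furosemide makes that patch about twice the size of saline's in healthy forearm skin, while causing no itch or visible swelling. Experience differs from one laboratory to another, so flare researchers should scan their own drug-only sites against saline.

Your conclusion will rest entirely on itch scores, and an extra area of blood flow is not counted in them. What could be counted is itch from the pretreatment itself, which the related diuretic torasemide can cause. Your visit without histamine already measures that.

Randomise the arms and visit order, and summarise each set of ratings as an area under the itch-time curve. Compare furosemide with saline within each volunteer, and present the ratings from the unchallenged visit alongside the histamine results. Go ahead with the design you have.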